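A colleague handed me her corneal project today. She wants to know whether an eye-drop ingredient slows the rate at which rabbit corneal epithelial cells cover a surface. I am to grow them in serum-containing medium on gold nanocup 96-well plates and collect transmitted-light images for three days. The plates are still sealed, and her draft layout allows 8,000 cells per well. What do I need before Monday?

I should try coating with 100 µg/mL polyethyleneimine and raising the seeding to 20,000 cells. Only material hugging the gold registers, so a few loosely attached cells could barely show, even with serum present. The positive film encourages spreading. I will apply 50 µL for two hours at 37°C, rinse twice with sterile water to remove toxic free polymer, and then take my baseline in medium. This is a Caco-2 recipe with a mixed record elsewhere, so I will first check several doses and densities against bare gold with her cells.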